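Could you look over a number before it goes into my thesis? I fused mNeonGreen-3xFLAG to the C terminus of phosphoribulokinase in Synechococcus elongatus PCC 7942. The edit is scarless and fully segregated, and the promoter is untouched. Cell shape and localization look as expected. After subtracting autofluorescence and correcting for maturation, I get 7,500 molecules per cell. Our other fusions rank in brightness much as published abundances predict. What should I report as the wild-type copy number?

Report a provisional estimate of about 15,000. In S. elongatus, expect a protein carrying this C-terminal tag to be roughly half as abundant as normal, even if the edit is scarless and the protein is a Calvin cycle enzyme. Your calibration counts only the molecules that are there. Your ranking offers no reassurance either, since halving every protein would preserve the order.

1. Confirm that the cells you imaged were the final markerless, segregated strain. Cells retaining a selection cassette tend to be brighter.

2. Calculate wild-type copies as tagged copies divided by r, the ratio of tagged to wild-type abundance. With the default of 0.5, you get 7,500/0.5 = 15,000. This step matters most.

3. State the assumption beside the raw count. Evidence for the default is thin, so the true value could differ substantially, and no loss remains possible. The default would be unsuitable for a Sec-exported protein or a fusion that mislocalized, changed cell shape or failed to segregate.

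4. If your conclusions need an accurate number, measure r. Grow about four replicates each of the tagged and wild-type strains side by side under your imaging growth conditions. Analyze whole-cell lysates by mass spectrometry, comparing native peptides present in both forms of the enzyme, and substitute that ratio for 0.5.

5. Normalize to the bulk proteome, and inspect the binding partners CP12 and Gap2. An untagged partner can fall along with the fusion, so it makes a poor loading control, and normal stoichiometry does not establish normal abundance.

6. Run a western blot to look for free fluorophore, which would inflate your starting count.

7. Compare the corrected figure with any absolute measurement from untagged cells grown similarly. Judge agreement by the ratio of the values, because a correlation can hide a shared shortfall.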